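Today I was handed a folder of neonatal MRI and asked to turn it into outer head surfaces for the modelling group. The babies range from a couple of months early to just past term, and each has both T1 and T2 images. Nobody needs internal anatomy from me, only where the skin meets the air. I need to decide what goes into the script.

My instinct is to give Betsurf both images, but at these ages T2 could nearly double my typical error, perhaps by blurring a decision that T1 makes easy. I'll start with T1 thresholding instead. I'll split the histogram wherever the product of the two voxel fractions and the squared gap between their means is greatest, fill the mask along three planes, and keep its rim. That should rival T1-only Betsurf overall with milder worst misses. This isn't widely established, so I'll test both against tracings, watching the 95th percentile and maximum.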